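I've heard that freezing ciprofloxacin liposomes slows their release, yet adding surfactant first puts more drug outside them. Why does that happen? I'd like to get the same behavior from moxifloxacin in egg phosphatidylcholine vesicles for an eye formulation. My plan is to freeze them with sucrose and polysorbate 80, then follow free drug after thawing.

You're changing drug, lipid and surfactant, whereas the roughly halved early release is established in vitro for ciprofloxacin in hydrogenated soy phosphatidylcholine/cholesterol. Freeze-thaw crystallizes that drug internally, probably slowing release by lowering its dissolved concentration, though slow crystal dissolution or membrane changes may contribute. Polysorbate 20 mainly adds a burst, while in bench experience polysorbate 80 agglomerates lipid, for unknown reasons. Test-freeze in liquid nitrogen with 4:1 sucrose to lipid and 0.05–0.1% polysorbate 20, beside unfrozen and surfactant-free frozen controls. Check clarity at thawing and thirty minutes later, then measure initial free drug separately from the fraction of the remainder released.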